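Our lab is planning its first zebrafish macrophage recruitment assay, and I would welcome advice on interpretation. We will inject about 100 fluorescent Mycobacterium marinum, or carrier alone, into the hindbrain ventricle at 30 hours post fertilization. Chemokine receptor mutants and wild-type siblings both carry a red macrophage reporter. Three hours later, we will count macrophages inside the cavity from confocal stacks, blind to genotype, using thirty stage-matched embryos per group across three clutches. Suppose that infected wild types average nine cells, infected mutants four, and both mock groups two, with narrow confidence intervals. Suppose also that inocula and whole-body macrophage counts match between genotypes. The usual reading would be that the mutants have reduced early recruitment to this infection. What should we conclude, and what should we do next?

Infection adds about seven macrophages above mock in wild types and about two in mutants. The question is whether anything other than reduced recruitment plausibly produces that difference.

The needle makes a wound and the injected fluid stretches the ventricle, either of which can attract macrophages. Carrier injections do the same, however, and give two cells in both genotypes, so neither injury alone nor a different resting population explains the gap. The bacterial suspension also brings shed lipids and other products, but these are part of this infection, and the claim does not specify live bacteria as the attractant.

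A smaller stimulus or a shortage of cells would lower the count, but inocula and whole-body macrophage numbers match. Macrophages are still colonising the head at this age, making developmental delay a reasonable suspicion. Stage matching, sibling comparisons and equal mock counts weigh against it.

The reporter makes cells countable only if they express it, so dimmer mutant cells could be missed. That should also reduce the whole-body count, which is unchanged. Fluorescent bacteria could draw attention to infected cells, but identification rests on the macrophage reporter and scoring is blind. Clustering around bacteria would tend to cause undercounting where cells are most numerous, shrinking the difference. Three hours is also too short for much growth of this slow bacterium, and makes macrophage division or infection-driven death an unlikely source of a gap this large.

Mutant cells might sense the signal poorly, crawl more slowly or stay less readily after arrival. An endpoint count cannot separate these, but they are possible mechanisms of reduced net recruitment and do not contradict it. The proposed reading makes no claim about directional sensing or later control of infection.

The usual interpretation therefore holds with good confidence, and the assay should go ahead as designed, with no added controls. If the numbers come out as supposed, the next step is to report that the mutants have reduced early macrophage recruitment to hindbrain M. marinum infection, giving the genotype difference in the increase over mock.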